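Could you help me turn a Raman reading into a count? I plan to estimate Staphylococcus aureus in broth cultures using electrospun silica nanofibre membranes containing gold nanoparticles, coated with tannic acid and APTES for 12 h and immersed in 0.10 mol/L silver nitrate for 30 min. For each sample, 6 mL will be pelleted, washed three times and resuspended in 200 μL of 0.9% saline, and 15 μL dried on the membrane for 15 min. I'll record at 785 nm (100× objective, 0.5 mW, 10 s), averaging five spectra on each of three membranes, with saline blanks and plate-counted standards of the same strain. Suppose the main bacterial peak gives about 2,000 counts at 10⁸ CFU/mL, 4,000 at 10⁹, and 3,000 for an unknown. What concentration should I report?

I first check how crowded the membrane gets. At 10⁸ CFU/mL, the thirtyfold concentration puts about 4.5 × 10⁷ cells in the drop. Over roughly 20–50 mm², that is already one or two layers, and 10⁹ gives ten times more. Enhancement favours material close to the silver, so a tenfold increase only doubling the signal makes sense. Your identically prepared standards capture that compression and bracket the unknown. Logarithmic interpolation gives 3.2 × 10⁸, while a simple saturation curve gives about 2.5 × 10⁸, so the choice matters little.

I also wonder about patchiness, since the laser spot is about one cell wide. At this coverage, though, few spots should miss bacteria. If enhancement varies by roughly 20–30% between spots, fifteen spectra leave perhaps 200–300 counts of uncertainty, or about a factor of 1.3–1.4 in concentration. That limits precision without overturning the estimate.

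I would report approximately 3 × 10⁸ CFU/mL in the original broth, treating it as good to roughly twofold given the two-point calibration. No concentration correction is needed, provided the standards' values also refer to broth before pelleting.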